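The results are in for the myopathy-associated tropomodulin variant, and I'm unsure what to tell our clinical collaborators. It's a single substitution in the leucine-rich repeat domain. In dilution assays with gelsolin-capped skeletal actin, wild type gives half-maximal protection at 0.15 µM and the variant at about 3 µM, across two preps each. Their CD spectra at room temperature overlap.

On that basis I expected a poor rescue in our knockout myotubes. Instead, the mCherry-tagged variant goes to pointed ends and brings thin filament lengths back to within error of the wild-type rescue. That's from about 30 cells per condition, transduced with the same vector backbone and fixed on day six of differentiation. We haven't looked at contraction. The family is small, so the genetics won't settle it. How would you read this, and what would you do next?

I'd tell them that the variant has a clear biochemical defect, about twentyfold weaker protection of bare actin against depolymerization, but its clinical significance remains uncertain. The rescue doesn't establish that it is benign.

Most likely, overexpression is hiding the defect, since even a weak capper can saturate ends and the same backbone doesn't guarantee the same protein level. Tropomyosin may also compensate by anchoring the intact N-terminal region, which would explain the normal localization. The variant might also still block subunit addition, which could be enough to control length. Wild type blocks addition and loss at similar concentrations, but they are separate activities and you've measured only loss. Finally, day six lengths may miss a defect that emerges with maturation or load.

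I'd first titrate both constructs down to endogenous levels and below, calibrated by blotting against parental myotubes. Measure lengths blind in three independent differentiations, treating each as one replicate. You can start today by plotting length against mCherry intensity in your existing images, looking for failure in the dimmest cells.

Alongside that, repeat the dilution assay with skeletal tropomyosin, starting at subnanomolar tropomodulin. If the gap closes, compensation becomes a good explanation. Also titrate both proteins from low nanomolar to micromolar in an elongation assay with capped seeds and 2 µM actin. Matching curves would point to a defect specific to preventing subunit loss. Run CD melts too, because matching spectra at room temperature can hide instability at 37°C.

If low expression still rescues, use FRAP to look for faster exchange at pointed ends, then measure contraction in older cultures. A knock-in matching the patients' zygosity is the strongest fallback. Ask whether a biopsy is available for thin filament measurements.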